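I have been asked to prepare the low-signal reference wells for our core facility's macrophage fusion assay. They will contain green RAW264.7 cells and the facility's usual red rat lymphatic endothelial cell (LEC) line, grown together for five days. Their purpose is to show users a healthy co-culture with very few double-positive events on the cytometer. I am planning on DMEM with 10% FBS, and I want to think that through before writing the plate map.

Leaving a co-culture in 10% FBS is the routine choice, and its flaw is that it produces hardly any candidate hybrids. RAW264.7 cells with at least one rat LEC line stay under 2% double-positive that way. If I wanted plenty of candidates, I would let the cells attach overnight, change to serum-free DMEM with 1% BSA for five days, and verify the outcome by counting and imaging.

My wells are meant to show the bottom of the range, though. A small double-positive fraction is exactly what I have been asked for, and removing serum would work against it.

I will seed one macrophage for every 2.5 LECs, in 1 mL per well of a 12-well plate. I also need single-color wells for setting gates, and I will use the same harvest and viability stain as the facility's users do. I will label the sample as low signal, since a few double-positive events are normal. These wells stay in 10% FBS through day five.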